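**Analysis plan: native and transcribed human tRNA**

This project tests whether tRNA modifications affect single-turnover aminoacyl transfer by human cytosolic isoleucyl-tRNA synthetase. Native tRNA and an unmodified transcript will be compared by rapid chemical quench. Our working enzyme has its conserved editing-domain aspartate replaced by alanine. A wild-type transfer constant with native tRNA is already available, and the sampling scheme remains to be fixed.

Both tRNAs will be assayed with the mutant. Its distant editing-site change can slow synthesis, so borrowing the wild-type constant could wrongly attribute that slowing to missing modifications.

Because evidence across species is limited, we will allow for rates from unchanged to fivefold lower. For each tRNA, background-corrected product at three wild-type half-lives (time t), divided by that at forty, will give f. We will estimate k = −ln(1 − f)/t, sample from 0.25 to 4 of the resulting half-lives, and fit an exponential, extending the endpoint if product is still rising.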